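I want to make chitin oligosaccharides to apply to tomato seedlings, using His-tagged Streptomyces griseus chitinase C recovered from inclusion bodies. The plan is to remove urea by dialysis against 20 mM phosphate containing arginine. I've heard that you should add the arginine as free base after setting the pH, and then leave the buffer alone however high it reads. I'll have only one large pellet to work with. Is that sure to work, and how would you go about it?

It is the right starting choice for this enzyme and buffer, but it rests on bench experience and falls short of a guarantee. The free base takes the buffer to around pH 10–10.5. That alkalinity helps keep this chitinase from aggregating, and you should expect the protection to disappear if you titrate back down. With only one pellet, confirm it on two small portions first.

Dissolve the inclusion bodies in 6 M guanidine hydrochloride and reduce them with 10 mM DTT. Use the His tag to purify the protein into 6 M urea, making all urea solutions fresh.

Both baths contain 20 mM potassium phosphate and 50 mM NaCl. Bath one is set to pH 8.0 and then receives 20 mM arginine free base (3.48 g/L). Bath two is set to pH 7.4 and then receives 50 mM (8.71 g/L). The hydrochloride will not give the rise. Write down the pH before and after adding arginine. For the comparison portion only, return some of each arginine-containing buffer to pH 8.

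Give each portion three successive 1:1 dilutions, stirring on ice and adding at 0.5 mL/min. The diluent is 20 mM Tris-HCl pH 8 and 0.3 M NaCl, with 2 M urea the first time and 1 M the next two times. Follow with half a volume of bath one supplemented with 0.2 M arginine, to reach about 0.2–0.5 mg/mL protein. Dialyse cold for 16 hours in bath one and 6–12 hours in bath two.

Compare cloudiness and total activity, assaying both portions at the same pH. If neither refolds, use less protein or screen other additives. Otherwise, run the batch untitrated if that gives more activity, and at pH 8 if it does not. Then move the folded enzyme into plain pH 8 phosphate and set up your chitin digests.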